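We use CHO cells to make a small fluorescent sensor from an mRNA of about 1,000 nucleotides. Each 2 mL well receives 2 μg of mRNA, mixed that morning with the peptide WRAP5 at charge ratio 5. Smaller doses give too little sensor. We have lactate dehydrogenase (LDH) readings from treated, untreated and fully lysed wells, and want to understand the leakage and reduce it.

LDH escapes through damaged membranes. If untreated wells read U and lysed wells read L, releasing a fraction f gives T = U + f(L − U). Percent toxicity is therefore 100 × (T − U) ÷ (L − U).

What sets f? Total peptide equals particle-bound peptide plus free peptide plus any lost to the tube. The free portion probably does the damage. If it gradually joins particles or sticks to plastic, f can fall without any change in recipe. That mechanism is untested, but it shows why storage time belongs among the formulation variables. A dose releasing a fifth or more of the LDH when fresh can release very little after one to three months in the cold, while still expressing well.

Since you cannot lower the dose, store assembled particles at 4 °C for a month. Reserve unmixed peptide and frozen mRNA, then compare aged and fresh particles on one plate and one blot. Choose the aged batch if toxicity falls and sensor expression remains adequate. If both collapse, suspect lost material. The limited evidence comes from HeLa cells, so CHO cells need this check.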